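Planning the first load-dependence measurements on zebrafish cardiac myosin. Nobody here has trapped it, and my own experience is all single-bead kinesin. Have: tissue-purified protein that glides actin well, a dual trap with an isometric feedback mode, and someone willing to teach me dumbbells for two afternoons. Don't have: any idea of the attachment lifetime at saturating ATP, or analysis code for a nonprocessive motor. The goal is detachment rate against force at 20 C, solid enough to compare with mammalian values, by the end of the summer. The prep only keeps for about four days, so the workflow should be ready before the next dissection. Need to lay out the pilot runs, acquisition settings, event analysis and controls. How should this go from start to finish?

Before dissecting, spend both afternoons making dumbbells with mammalian cardiac myosin, your benchmark. Test existing covariance software, such as SPASM, on those recordings and simulated events to establish your dead time.

On day one, spin out dead heads and dilute until at most one pedestal in five binds. Start at 20 C, 1 micromolar ATP, 0.05 pN/nm per trap, 4 pN pretension and 20 kHz sampling. Include myosin-free controls.

On day two, titrate ATP until lifetimes plateau, then spend two days clamping at saturation, collecting several hundred events each from five or more molecules.

Check clamped traces for brief covariance rises, which can split attachments and inflate rates. Before filtering or measuring events, merge across gaps shorter than twice the covariance window, provided force on the steered bead doesn't return to baseline.

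Fit the Bell equation by maximum likelihood with dead-time correction, bootstrap by molecule, and repeat across three preps. If attachments end before the feedback settles, switch to harmonic force spectroscopy.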